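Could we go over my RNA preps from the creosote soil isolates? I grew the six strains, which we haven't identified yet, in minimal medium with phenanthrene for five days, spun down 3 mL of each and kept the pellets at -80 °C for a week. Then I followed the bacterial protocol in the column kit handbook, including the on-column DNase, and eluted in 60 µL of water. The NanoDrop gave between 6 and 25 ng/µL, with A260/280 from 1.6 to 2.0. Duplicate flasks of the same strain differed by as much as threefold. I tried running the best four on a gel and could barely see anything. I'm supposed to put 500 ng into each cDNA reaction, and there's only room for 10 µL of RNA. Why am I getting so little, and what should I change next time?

Incomplete lysis is my best bet, probably combined with too few cells. Phenanthrene degraders from creosote soil often include Mycobacterium and Rhodococcus, whose waxy walls resist the brief, low-dose lysozyme step in standard kit protocols. These cultures also tend to be thin, and cells clinging to crystals or glass could explain your threefold differences. By day five, some may be starved and low in RNA too.

For the next round, I'd change these things:

- Bead beat in the kit's lysis buffer with its reducing agent. Use 0.1 mm zirconia beads for three 45 second bursts at about 6 m/s, with ice between, then spin and add ethanol to the supernatant. Avoid large steel beads, which can damage RNA.
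- Alternatively, incubate about 10 mg of wet cells in 100 µL of 40 mg/mL lysozyme at 37 °C for one hour, then continue with the kit's lysis buffer and column. This opens Rhodococcus and Gordonia, but may not suit other genera, and transcript levels could shift during the hour.
- Harvest 25 to 50 mL, ideally a whole flask. Leftover phenanthrene inflates both pellet size and OD, so follow growth by protein assay.
- Collect each strain while it's still growing, spin briefly in the cold and snap freeze. A week at -80 °C is fine.
- Elute in 30 µL and pass the eluate through again, since you need at least 50 ng/µL.

Before repeating all six, split a well-mixed large culture from each of two poor strains and extract equal portions with beads, high-dose lysozyme and your current protocol, alongside about 500 million E. coli cells. A big gain with either new method confirms poor lysis, good yields all round mean you just needed more cells, and poor E. coli yield points to the kit or handling. If only the isolates stay low, bead beat in TRIzol and clean up the aqueous phase on a column. Sequencing their 16S genes will also tell you which are likely to be tough.

Your faint gel and variable ratios are expected at these concentrations, so the current RNA may be usable. Measure it by Qubit, because the NanoDrop is unreliable this low. Most cDNA kits work well with 50 to 100 ng, so an equal, smaller input from your better preps would let you test primers while the new cultures grow.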